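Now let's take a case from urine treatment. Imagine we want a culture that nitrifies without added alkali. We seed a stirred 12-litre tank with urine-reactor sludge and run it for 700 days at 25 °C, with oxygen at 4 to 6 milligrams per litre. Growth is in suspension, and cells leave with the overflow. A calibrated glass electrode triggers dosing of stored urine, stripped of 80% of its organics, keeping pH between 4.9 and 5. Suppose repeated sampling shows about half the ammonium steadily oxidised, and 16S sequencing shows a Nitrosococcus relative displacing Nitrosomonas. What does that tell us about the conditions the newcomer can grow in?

The electrode reports the bulk liquid, so the main question is whether the cells experience something different. Suspended cultures can form flocs, and a near-neutral interior would let an acid-sensitive organism look tolerant. But that requires a hundredfold drop in proton concentration, sustained by a local source of base. Ammonia oxidation releases two protons per ammonium, so an active floc should be more acidic inside. Stored urine has already hydrolysed its urea, and denitrification has little scope with most organics removed and oxygen at 4 to 6 milligrams per litre. Aggregates are therefore an implausible refuge. Alkaline plumes at the inlet should likewise disperse within seconds, too briefly to support the growth.

Concentrated urine also differs from calibration buffers in ionic strength, and the resulting junction error would not cancel. However, it is roughly a tenth of a pH unit, whereas you would need around a whole unit to change the conclusion. Half conversion does not verify the setpoint, since it mainly reflects urine supplying about one equivalent of alkalinity per nitrogen when oxidation consumes two.

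Finally, 16S shares are relative, and a population could seem to rise merely because another died. Here, though, cells continually leave with the overflow, and dosing continues only while the culture makes acid. Sustained oxidation over 700 days requires replacement by growth, and the organism displacing Nitrosomonas is much the likeliest agent.

You can reasonably conclude that the newcomer grows and oxidises ammonia at about pH 5, at 25 °C in aerated, salty, ammonium-rich liquid, and outcompetes the seed Nitrosomonas there without added alkali. It does so with only about 0.005% of the ammonium present as free ammonia. That establishes acid tolerance, while leaving open its optimum, its lower pH limit and whether it actually requires acid.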